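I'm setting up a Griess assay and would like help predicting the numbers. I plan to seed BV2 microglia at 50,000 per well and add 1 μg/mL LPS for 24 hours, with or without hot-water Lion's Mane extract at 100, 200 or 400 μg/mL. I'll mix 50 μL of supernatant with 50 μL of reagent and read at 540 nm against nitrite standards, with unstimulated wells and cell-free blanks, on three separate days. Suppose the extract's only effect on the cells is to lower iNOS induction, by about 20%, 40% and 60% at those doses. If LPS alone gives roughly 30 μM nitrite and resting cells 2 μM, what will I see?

Griess readings measure nitrite per well, so an extract that killed BV2 cells or slowed their growth could look anti-inflammatory. To account for decreases of the size you describe, it would have to remove a substantial fraction of the cells producing nitric oxide. You have specified that its only effect is on iNOS induction, so cell numbers will match the LPS-only wells and need no correction in this prediction.

Nitrite accumulated over 24 hours should roughly track the amount of iNOS. LPS adds 28 μM above the resting 2 μM, and it is this induced portion that the extract reduces. At 100 μg/mL, expect 2 + (28 × 0.8), or **about 24 μM**. At 200 μg/mL, expect 2 + (28 × 0.6), or **about 19 μM**. At 400 μg/mL, expect 2 + (28 × 0.4), or **about 13 μM**.

All of these lie comfortably within the usual linear range of the assay. Prepare standards from 0 to 50 μM in your culture medium, mix them 1:1 with reagent just like the samples, and subtract the cell-free blank for each extract dose. Absolute values will shift somewhat between days, so calculate inhibition against each day's own LPS and resting controls.

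You should see progressively paler pink wells as the dose rises, corresponding to roughly 20%, 40% and 60% inhibition, with half-inhibition near 300 μg/mL.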